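A few seconds of 440 nm light, meant to activate a light-sensitive protein, can dim the cyan glow of a luciferase sensor, possibly through its excited substrate. The sensor's yellow-to-cyan ratio rises as though the cell were signalling.

Similarly, aluminum fluoride, added to trap an ion pump in one shape, dims the attached reporting dye, possibly by reacting with it. The dimming falsely suggests a distinct shape. Both stimuli disturb their own detectors.

**Exercise**

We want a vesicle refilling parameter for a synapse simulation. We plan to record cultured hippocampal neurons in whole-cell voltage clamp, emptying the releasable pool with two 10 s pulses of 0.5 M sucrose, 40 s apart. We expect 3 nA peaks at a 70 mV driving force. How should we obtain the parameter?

Start by asking whether this stimulus can also reach its detector, whose changes would pass for biology.

| Stimulus | Vulnerable part | False reading |
|---|---|---|
| Blue light | Luciferase | Signalling |
| Aluminum fluoride | Dye | New shape |
| Sucrose | Pipette's access to the cell | Slow refilling |

Sucrose can raise access resistance, roughly twofold on limited evidence, reducing driving force and shrinking the second response. Unlike the optical faults, this one can be tracked electrically.

- About 100 ms before each pulse, apply a 5 mV hyperpolarizing step. Divide it by the peak capacitive current to obtain resistance.
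- Test sensitivity by correcting each point as I/(1 − I × R/V), using magnitudes of current I, uncompensated resistance R and driving force V, before subtracting the steady state and integrating.
- Keep uncorrected ratios for relative group comparisons. Do not enter them into the simulation as fractions refilled.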